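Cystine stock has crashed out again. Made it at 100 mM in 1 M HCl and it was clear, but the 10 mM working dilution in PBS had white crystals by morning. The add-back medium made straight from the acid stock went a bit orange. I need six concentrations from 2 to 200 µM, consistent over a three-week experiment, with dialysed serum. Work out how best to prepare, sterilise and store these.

Drop the PBS intermediate and make all your dilutions in acid. Cystine dissolves to only about 0.5 mM at neutral pH, so 10 mM in PBS will crash, whereas 200 µM in medium is fine. The orange colour is phenol red responding to the HCl, about 2 mM at your top dose.

I'd use six 1000× stocks so that every condition receives identical acid:

- Dissolve 240 mg L-cystine, or 313 mg of the dihydrochloride, in 1 M HCl to a final 10 mL. This gives 100 mM. Your top dose would need 200 mM at 1000×, so use this proven concentration at 500× instead, and do the same for the whole series.
- Dilute in 1 M HCl to 1, 2.5, 7.5, 15, 40 and 100 mM. These give 2, 5, 15, 30, 80 and 200 µM.
- Sterilise through acid-compatible 0.22 µm PES filters. Store single-use polypropylene aliquots at −20 °C, and check that they are completely clear after thawing and mixing.
- Add 100 µL stock to 50 mL warm cystine-free medium while swirling. Then add 100 µL sterile 1 M NaOH, mix, and add the dialysed serum last, counting it within the 50 mL. Neutralisation contributes only 2 mM NaCl.
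- Treat the zero-cystine control with the same acid and base.

Before starting, equilibrate spare top-dose and control medium in the incubator overnight. Confirm a pH of 7.2 to 7.4 and check for crystals under the microscope, adjusting the NaOH if needed.

Make complete media weekly and keep them dark at 4 °C, using one stock batch and one serum lot throughout. Discard anything that precipitates, since filtering out crystals lowers the dose. Check whether your base medium also lacks methionine and glutamine, and restore them if so.

Cells can quickly exhaust the lowest concentrations, so seed sparsely, use generous volumes and change the medium daily in every condition.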